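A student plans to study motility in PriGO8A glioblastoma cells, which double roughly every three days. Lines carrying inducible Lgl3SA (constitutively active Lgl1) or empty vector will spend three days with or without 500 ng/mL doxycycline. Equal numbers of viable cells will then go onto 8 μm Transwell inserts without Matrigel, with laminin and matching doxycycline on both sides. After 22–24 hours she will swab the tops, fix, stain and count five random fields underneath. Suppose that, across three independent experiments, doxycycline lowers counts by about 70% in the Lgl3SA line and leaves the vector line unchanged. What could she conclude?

She could conclude that inducing constitutively active Lgl1 substantially reduces the motility of PriGO8A cells, measured as migration through a Transwell membrane.

The comparison with and without doxycycline is made within one line, so differences between separately derived lines cannot account for it. The unchanged vector line shows that doxycycline itself is not responsible, and three independent experiments make a chance difference of this size unlikely. Laminin and doxycycline are matched on both sides, so the cells have the same adhesive substrate throughout and Lgl3SA stays induced as they cross.

Because the readout is a cell count, it is reasonable to ask whether Lgl3SA simply slows division and leaves fewer cells to be counted. Any growth difference during the three days of pretreatment is removed when she loads equal numbers of viable cells, so only division on the insert matters. With a doubling time of about three days, uninduced cells would increase roughly 1.26-fold in 24 hours. Even if Lgl3SA stopped division completely, the induced count would be about 1/1.26, or 80%, of the control. That is a drop of roughly 20% at most, against the observed 70%. Correcting for this extreme case would still leave induced cells crossing at only about 38% of the control rate. To explain the whole effect, control cells would have to more than triple in a day, which is far beyond their growth rate. Slower proliferation therefore does not change the interpretation.

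As the inserts have no Matrigel, the result describes migration, with invasion through a matrix barrier being a separate measurement. She can report that Lgl3SA induction reduced Transwell migration by about 70%, supporting a role for active Lgl1 in restraining the movement of these glioblastoma cells.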